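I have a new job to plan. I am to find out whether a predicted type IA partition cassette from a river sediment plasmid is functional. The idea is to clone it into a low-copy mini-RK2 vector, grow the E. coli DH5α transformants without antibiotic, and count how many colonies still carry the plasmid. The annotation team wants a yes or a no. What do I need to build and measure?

A yes will be easy to interpret, but a no will not. The RA3 cassette, also type IA, is functional, yet between lac operators on mini-RK2 in DH5α it does about as badly as the empty vector. Putting lacIq on the backbone lifts retention after 20 generations from about a tenth to roughly two thirds, probably because bound LacI stops ParB from spreading into vector genes and silencing them. Whether my cassette needs the same help is unknown, so I will start simply and have the second construct planned.

First, I need an empty vector that is lost quickly, and mini-RK2 can be almost completely stable in DH5α. A weakened trfA promoter alone won't do. I will use a trimmed backbone that combines it with RK2 korA and korB, without incC.

Next, I will grow the plain clone and its empty vector under selection, wash the cells, and plate a starting sample. Each 1:1,000 dilution and regrowth without antibiotic gives about ten generations, so I will plate again after the second and fourth passages, at 20 and 40 generations. All samples go on nonselective agar, followed by replica plating onto antibiotic. Retention is resistant colonies divided by colonies tested.

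If the plain clone clearly beats the empty vector, I have my yes and can stop.

If it doesn't, I will put a symmetric lac operator on each side of the complete cassette, keeping the origin, replication genes, marker and any reporter outside. I must also put lacIq on the backbone, since operators alone leave RA3 looking dead. Then I will repeat the passages without IPTG, beside a matching empty vector that also carries lacIq.

If that version outlasts its control, I will report a functional cassette. If both are lost equally fast, I will report no detectable activity in either layout in this host and vector.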